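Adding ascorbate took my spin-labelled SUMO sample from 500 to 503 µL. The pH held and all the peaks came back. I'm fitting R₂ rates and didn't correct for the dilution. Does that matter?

No, it doesn't matter. R₂ comes from how quickly the signal decays within each series, so a 0.6% dilution changes the fitted amplitude and leaves the rate alone. Any effect through viscosity or self-association will be far below your fitting error.

With the pH steady and all the peaks back, you have a good diamagnetic reference. Fit each series with its own amplitude, subtract the reduced R₂ from the paramagnetic R₂ to get Γ₂, and combine their errors in quadrature.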